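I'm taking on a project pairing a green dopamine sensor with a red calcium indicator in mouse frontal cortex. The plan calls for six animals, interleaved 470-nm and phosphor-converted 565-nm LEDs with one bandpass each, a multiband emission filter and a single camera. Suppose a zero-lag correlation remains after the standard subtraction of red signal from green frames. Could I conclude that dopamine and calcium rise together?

That subtraction trusts one reading to contain just one thing, although the detector admits two. A second contributor that varies over time will be read as a change in the first. Bacteria in dark wood extract can appear not to grow for this reason: the medium fades while the cells cloud it, and the photometer reports only the sum.

My changing background would be green fluorescence in the red frames. Its fluctuations, including haemodynamic ones, would appear in both traces and could overstate the coupling. So I couldn't draw that conclusion yet.

The 565-nm LED makes this a real possibility, since its secondary emission near 425 nm can penetrate the bandpass and excite the green sensor. I'll add a 450-nm longpass to that LED and compare a green-only specimen with and without it. If the signal falls more than transmission loss allows, any recordings made without it need repeating. I'll do the subtraction and correlation only on clean red frames.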